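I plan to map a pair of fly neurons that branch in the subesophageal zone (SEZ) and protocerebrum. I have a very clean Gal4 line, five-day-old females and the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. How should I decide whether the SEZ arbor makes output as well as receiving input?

You'll be relying on a genetic switch to stay shut in every other cell. Such switches often let a little through, which a sensitive readout magnifies. In yeast, a potent enzyme can stunt growth even with its gene repressed, probably because the promoter leaks. For you, uninvited GFP could make a pure dendrite look mixed.

Your reporter can indeed give aberrant green SEZ staining with unrelated drivers, probably without needing Gal4, though the evidence is only qualitative. A clean line won't protect you.

Cross the stock to flies with no Gal4, and process those brains with yours at identical settings. Trace your neurons separately with a membrane marker. Call puncta output only if they follow those branches in single sections and clearly exceed the range of the driverless brains.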